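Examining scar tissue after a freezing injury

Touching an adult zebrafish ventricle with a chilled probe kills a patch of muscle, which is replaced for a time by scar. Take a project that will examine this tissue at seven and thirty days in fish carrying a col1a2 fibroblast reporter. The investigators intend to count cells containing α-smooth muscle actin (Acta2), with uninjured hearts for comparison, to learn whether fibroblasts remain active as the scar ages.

The count needs validating first. When part of the adult zebrafish ventricle is cut away, fibroblasts respond without detectably inducing Acta2. This may or may not extend to freezing injuries and older scars, but if it does, an active scar could look dormant.

Label Acta2, reporter and nuclei together in a few hearts from each stage and from uninjured fish. Confirm staining in vessel walls, exclude those walls, and score about 650 lower-ventricle cells per heart. If Acta2 rises chiefly in labelled fibroblasts, count double-positive cells. If it rises elsewhere, first try tcf21, which marks fibroblasts and the outer epicardial layer, and fli1a, which marks vessel and heart lining. If it stays flat, count reporter-positive cells and measure the activation genes postnb and fn1a/b in the epicardial/fibroblast population.

A reader might ask, "How much can I trust the double stain, and what if it won't work in my sections?" It shows whether labelled fibroblasts contain Acta2, but cannot identify unlabelled cells. If it fails, report "Acta2+ cells of undetermined identity" and judge activation separately, from postnb and fn1a/b against uninjured hearts.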